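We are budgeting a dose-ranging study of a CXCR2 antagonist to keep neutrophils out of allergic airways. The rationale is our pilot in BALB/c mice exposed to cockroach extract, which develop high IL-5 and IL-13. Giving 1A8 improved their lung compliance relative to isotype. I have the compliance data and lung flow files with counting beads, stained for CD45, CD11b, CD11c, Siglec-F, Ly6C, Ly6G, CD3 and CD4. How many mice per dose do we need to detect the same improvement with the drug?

Hold off on using that improvement as your expected effect. It may include the benefit of losing eosinophils, which can bear Ly6G in type 2-inflamed lungs and decline with 1A8. If neutrophils account for only half the effect, you would need roughly four times as many mice. If they account for none, your rationale fails.

Start with the files you have. Gate eosinophils as high side scatter cells positive for CD11b and Siglec-F and low for CD11c, then find neutrophils among the rest by high CD11b and intermediate Ly6C. Ignore Ly6G for both, as treatment masks it and a negative gate excludes the eosinophils of interest. Use the beads to get eosinophils, neutrophils and CD4 T cells per lung, and compute 100 × (1 − treated count / isotype count) for each. The eosinophil loss is the number your budget hinges on.

In a few challenged mice given no 1A8, validate those gates with sorted cytospins and read eosinophil Ly6G against a fluorescence-minus-one tube. Frequencies from other models will not substitute.

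If eosinophils were lost, repeat the pilot with anti-CCR3 and its own isotype added. Check that neutrophils survive and that eosinophil removal matches or exceeds that under 1A8. Then decide as follows.

- If eosinophils were preserved, or removing them leaves compliance unchanged, proceed. For 80% power at a two-sided 5% level, allow about 16 × (standard deviation / expected difference)² mice per group, and more for multiple dose comparisons.
- If both antibodies help, first test 1A8 in eosinophil-deficient mice for an independent neutrophil effect. Neutrophils might also act by recruiting eosinophils, which counts cannot distinguish from direct depletion.
- If neither helps on repetition, neither population seems required at the depletion reached, so investigate CD4 T cells and IL-13.

Meanwhile, your proposal should attribute the benefit to anti-Ly6G treatment, with both granulocytes as candidates.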